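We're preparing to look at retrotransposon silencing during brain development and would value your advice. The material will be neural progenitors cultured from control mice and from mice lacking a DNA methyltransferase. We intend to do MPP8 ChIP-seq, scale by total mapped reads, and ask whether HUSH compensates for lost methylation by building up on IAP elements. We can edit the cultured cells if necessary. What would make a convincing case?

You would need to show that TASOR increases on those elements. It is a defining HUSH subunit, whereas MPP8 is shared and can give the opposite impression. In mouse embryonic stem cells deprived of WDR82, scaled MPP8 signal builds up at HUSH-bound IAPEz elements while TASOR binding is being lost. Whether this carries over to progenitors or methylation mutants isn't established, so measure both proteins.

Start by tagging endogenous TASOR in both genotypes, which spares you its difficult antibodies. Next, immunoprecipitate TASOR and MPP8 from the same chromatin, and assay a few HUSH-bound LTRs by qPCR with locus-specific primers. Compare percent input between mutant and control. A TASOR decrease beside stable or higher MPP8 exposes MPP8 as a false guide at that locus.

Then sequence both pulldowns, identify baseline targets from their overlap in controls, and examine LTR elements apart from LINE-1s so that contrary trends survive averaging. Should you obtain only MPP8, make no HUSH claim for LTRs or TRIM28-bound sites. Pursue the compensation model if TASOR itself rises on the IAPs.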